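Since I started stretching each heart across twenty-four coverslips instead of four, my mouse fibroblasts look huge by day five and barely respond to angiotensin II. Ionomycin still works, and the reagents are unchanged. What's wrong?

You are most likely plating them too sparsely, and they are becoming myofibroblasts. Cardiac fibroblasts do this readily on glass, and a sixfold drop in density gives them room to spread and build stress fibres. In sparse cultures, angiotensin II releases less stored calcium and may evoke no measurable entry, possibly through altered AT1 receptor expression or coupling. Ionomycin bypasses the receptor, so it only shows that the dye can report a calcium rise.

The fix is to restore the density over a smaller area. Aim above roughly 300 cells/mm², a working target to confirm in your own conditions. Keep your twenty-four coverslips, but seed 10,000 cells in a 10 µl drop, no more than 6 mm across, on each dry coverslip. Let them attach in a humidified dish for one to two hours without drying, then gently add 1 to 2 ml of medium.

Alternatively, confine each share to one sixth of the area it used to settle on, using a silicone well or cloning ring. For a 25 mm coverslip, that means a patch about 10 mm across, seeded in roughly 150 µl. Let the cells attach overnight, remove the ring and add medium. Either way, record from the centre, on day two or three if they are ready, since activation increases with time on glass.

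Senescence is the next possibility, as mouse cells pushed to divide in atmospheric oxygen also become large and flat. Denser seeding and shorter culture help here too, as does 3 to 5% oxygen if you have it.

To check, divide one preparation among the old density, the sparse density and the small patches, and record them all on day five. If the patches recover their size and response, you have your answer. Apply angiotensin II only once per coverslip, at around 100 nM, because it desensitises quickly. Follow with 100 µM ATP, since a good response shows that stores and downstream signalling work. On spare coverslips, alpha smooth muscle actin in stress fibres indicates myofibroblasts, while low EdU uptake with beta-galactosidase staining suggests senescence.

If the patches still respond weakly, try a night in 0.5% serum. Failing that, return to four coverslips' worth of glass, divided among smaller coverslips, so you keep the original density and still get more recordings per heart.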